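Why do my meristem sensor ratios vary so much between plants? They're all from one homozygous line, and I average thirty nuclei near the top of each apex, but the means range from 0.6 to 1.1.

Most likely your thirty nuclei aren't equivalent between plants. Hormone sensors can vary steeply across a meristem, and the top of a tilted apex isn't its center. Nearly twofold variation doesn't by itself mean that the line is faulty.

I'd check these in order:

- Sampling may mix zones and layers, and the two colors fade differently with depth. Locate the center from the primordia and measure all L1 nuclei within a fixed radius, about 20 µm in Arabidopsis.
- Imaging differences can shift the ratio. Fix laser power and gain, allow warm-up, avoid saturation, and subtract each channel's background. Clustering by session, or ratios that track reference brightness, points here.
- Plant state and handling matter. Match stage, time of day and delay after dissection, and look for a trend with imaging order.
- Silencing can occur even in homozygotes. If the reference is dim or patchy, try another seed batch or independent line.

The quickest test is to image five apices, remount them, and image again straight away. If each keeps its value using the fixed region, the spread belongs to the plants. If values jump around, work on mounting and measurement.

For real plant variation, more nuclei won't help. Use ten to fifteen plants per group with controls in every session, and compare regions within each apex where your question allows.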